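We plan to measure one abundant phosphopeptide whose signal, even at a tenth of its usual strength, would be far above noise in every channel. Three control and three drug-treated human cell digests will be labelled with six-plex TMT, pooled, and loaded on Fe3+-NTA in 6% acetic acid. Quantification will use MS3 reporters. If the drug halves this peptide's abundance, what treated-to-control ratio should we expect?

The molecules being captured carry a chemical addition, and such additions can change how well their carriers stick to a surface. Indeed, TMT-labelled phosphopeptides tend to escape Fe3+-NTA at this acid concentration. Studies seeking scarce sites should therefore load in 0.5% acetic acid and measure recovery.

To distort a ratio, however, a loss must either treat the samples unequally or push a signal into noise. The six tags differ only in isotope placement, and all channels cross one tip together. If a fraction r survives, the ratio is 0.5r divided by r, whatever r may be. The peptide also has ample signal to spare.

Expect a ratio near 0.5. Some peptide may well be lost, but the usual loading buffer will answer this question, so run the plan unchanged.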